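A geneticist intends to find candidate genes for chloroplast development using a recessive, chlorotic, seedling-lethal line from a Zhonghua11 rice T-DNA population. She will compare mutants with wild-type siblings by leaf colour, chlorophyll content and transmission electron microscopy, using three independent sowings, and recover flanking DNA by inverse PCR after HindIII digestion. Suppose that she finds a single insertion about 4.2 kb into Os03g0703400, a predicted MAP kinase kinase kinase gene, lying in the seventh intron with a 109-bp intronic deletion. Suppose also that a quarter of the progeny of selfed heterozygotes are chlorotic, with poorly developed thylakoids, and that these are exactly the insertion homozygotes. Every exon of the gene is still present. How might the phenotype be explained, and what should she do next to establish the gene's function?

Let's follow the message from gene to protein. Polymerase enters intron seven and meets kilobases of T-DNA, where transcription can terminate. Transcripts that get through can splice into the insert or retain the intron, especially if the deletion removed a branch point. These products decay or encode truncated protein, so every exon can survive in the DNA while little functional kinase is made.

Could we be blaming the wrong gene? The T-DNA could affect a neighbour, but it would need to cause a lethal, recessive defect from well inside another gene. Enhancer activation would usually be dominant, so direct disruption is much likelier. A linked tissue-culture mutation is also possible, though exact cosegregation makes it less likely.

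Our best reading is that the insertion prevents normal expression of Os03g0703400, which is needed, directly or indirectly, for chloroplast development. We next run RT-PCR upstream of, across and downstream of the insertion, expecting loss of correctly spliced full-length message, and check the neighbours in the same RNA. To establish causation, we make independent CRISPR knockouts and complement with the wild-type gene, transforming heterozygous material and looking for green insertion homozygotes. Localisation, kinase assays and interaction partners can then address mechanism.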